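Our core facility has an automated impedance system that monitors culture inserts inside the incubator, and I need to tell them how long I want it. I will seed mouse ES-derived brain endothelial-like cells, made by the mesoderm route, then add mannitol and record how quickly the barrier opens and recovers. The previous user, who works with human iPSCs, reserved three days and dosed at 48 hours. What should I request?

Request eleven days. Your cells need about a week to tighten, whichever instrument watches them, so at 48 hours you would be opening a leaky barrier and mistaking maturation for recovery. Use inserts coated with collagen IV/fibronectin (80 and 20 µg/mL), and replace the medium every day, keeping retinoic acid at 10 µM. Low readings on day 3 are normal. Give mannitol once blank-corrected resistance levels off within days 5–10, probably on day 7. Evidence for this window comes from a single laboratory, so confirm it on your traces and keep untreated inserts alongside.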